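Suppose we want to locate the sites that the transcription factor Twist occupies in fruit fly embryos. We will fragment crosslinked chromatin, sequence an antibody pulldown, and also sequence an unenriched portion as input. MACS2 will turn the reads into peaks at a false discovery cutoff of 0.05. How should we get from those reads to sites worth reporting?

A peak means that reads exceed estimated background. Input changes that estimate, so peaks can appear as well as vanish. For FXR in one human liver dataset, input yields roughly eight times as many. If embryos behave likewise, added calls would dominate your list.

Therefore, run MACS2 with and without input, otherwise identically. Direct binding favors Twist's motif, so compare its frequency in added peaks and matched random regions. Keep input when additions are few or clearly enriched. When they are mostly flat and motif-poor, try a better control first, adopting it if known targets remain and motif enrichment improves.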